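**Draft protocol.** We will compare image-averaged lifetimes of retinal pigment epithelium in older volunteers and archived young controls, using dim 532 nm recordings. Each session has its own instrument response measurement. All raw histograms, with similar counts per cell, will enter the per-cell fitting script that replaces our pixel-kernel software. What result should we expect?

**Comments.** Timing drift is the obvious concern, but the session-specific response measurements cover it.

Replacing an analysis can shift estimates beyond their internal errors, much as following a different proton can, for unknown reasons, reverse an NMR binding ranking. Cell pooling can lengthen dim retinal lifetimes relative to kernels, possibly by revealing the slow tail. Labs' results vary, so anyone comparing across methods should measure that offset for their counts and estimator.

To imitate aging, however, it must affect the groups differently. Here both pass through one script at similar counts. Expect longer lifetimes with age, and proceed as drafted.

1. Sum each cell's histograms.
2. Fit two exponentials, requiring 300 photons.
3. Compare image averages across subjects.
4. For any single-cell comparisons, use phasors, as fit components repeat poorly.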